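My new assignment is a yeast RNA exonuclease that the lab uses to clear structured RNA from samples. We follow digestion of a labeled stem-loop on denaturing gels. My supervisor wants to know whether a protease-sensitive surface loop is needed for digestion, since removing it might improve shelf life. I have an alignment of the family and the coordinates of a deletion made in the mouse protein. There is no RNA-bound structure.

I should delete the loop's variable interior and leave its conserved edges in place. The mouse boundaries might include a hinge residue that positions RNA, and losing it could persuade us to keep an entire loop we do not need. A normal binding result would not expose that mistake, since bound RNA can still be misaligned.

Without a structure, my suspects are conserved edge residues, particularly arginines and lysines. These are guesses, so I will change each to alanine in the intact enzyme. If I also copy the mouse deletion, I will build a partner restoring just the likeliest suspect. Failing a clear candidate, I will pull in each endpoint separately.

I will dilute every protein over three orders of magnitude and find the amount that digests half the RNA. Good activity from the interior deletion and add-back, with poor activity from the point mutant, would implicate the hinge. A folded but weak interior deletion would point to the body. Before adopting a shortened enzyme, I will repeat the comparison on our other RNAs.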